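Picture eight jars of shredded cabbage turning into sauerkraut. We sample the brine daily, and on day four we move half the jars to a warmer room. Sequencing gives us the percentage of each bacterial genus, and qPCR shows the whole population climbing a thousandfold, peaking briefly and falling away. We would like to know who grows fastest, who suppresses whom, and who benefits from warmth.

Most of you would fit a log-ratio Lotka-Volterra model and rank the growth rates. First, though, divide those qPCR totals by their overall mean and take the variance. Is it near 1, or higher? Then abandon that ranking, because absolute abundances could give an unrelated one. That is surprising, since load multiplies only the interaction term! Yet interactions tend to survive fairly well, and perturbation effects, here warming, survive best. The evidence is thin and comes from mice, so refit using proportions times scaled totals and compare each class, subtracting the reference genus's coefficients.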